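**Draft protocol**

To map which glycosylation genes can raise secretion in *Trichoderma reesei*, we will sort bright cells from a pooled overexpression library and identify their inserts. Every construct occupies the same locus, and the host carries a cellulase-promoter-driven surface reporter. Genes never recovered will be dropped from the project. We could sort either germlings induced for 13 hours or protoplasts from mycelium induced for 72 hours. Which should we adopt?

**Comments**

Insertion-site effects would be the usual concern, but your shared locus removes them.

More important, you'll dismiss genes on one condition, and something useful under strain can seem pointless without it. An ordinary culture membrane looks adequate for colon cells until oxygen loss and bacteria expose its weakness. Germlings are probably your unstrained condition, secreting too little for glycosylation to limit them, so you could drop real contributors.

Choose the late protoplasts, which keep usable fluorescence despite losing their walls.

1. Pregrow library and parent for 24 hours in glucose, then induce for 72 hours on 2% microcrystalline cellulose.
2. Digest, filter and keep in 1 M sorbitol.
3. Sort the tail beyond the parent, collecting threefold extra to cover deaths.
4. Regenerate, identify inserts and confirm secretion in flasks, recording unrecovered genes as unresolved.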